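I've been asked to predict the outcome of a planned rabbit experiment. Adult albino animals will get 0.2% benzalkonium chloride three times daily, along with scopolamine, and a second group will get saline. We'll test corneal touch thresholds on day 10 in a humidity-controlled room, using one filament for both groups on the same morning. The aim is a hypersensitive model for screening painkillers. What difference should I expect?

My first thought is that humidity alters nylon's stiffness, but a controlled room and a shared filament take care of that.

What bothers me more is the single early reading, taken while damage is still being inflicted. A tissue's first response to an insult can be the reverse of its later one, since an acutely injured surface may respond poorly. A snapshot then says little about where things are heading.

I know that guinea pigs on this combination have swollen, sometimes ulcerated corneas that hardly respond around day 10, probably because of that acute injury. By day 21 they are hypersensitive, although dosing never lets up. So our rabbits might well blink less readily than controls, and we might write off the model as permanently numb. I can't promise either the dip or the rebound, since I'm crossing species and the guinea pig evidence comes from one laboratory.

I'll propose turning this into a pilot of at least three weeks on constant dosing. We'll record sensitivity beforehand, then pair slit-lamp examinations with filament tests every few days, with humane endpoints agreed with our vet. If rabbits follow guinea pigs, sensitivity should climb past control values as edema and ulcers subside. I'll pencil in day 21 for the pain baseline, move it if the pilot says so, and keep both agents going during any screening.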